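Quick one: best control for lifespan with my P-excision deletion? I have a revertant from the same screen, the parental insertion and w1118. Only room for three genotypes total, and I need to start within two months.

Use the revertant, provided sequencing shows a precise excision, because it shares the most background with your deletion. I'd run the deletion, the revertant and the parental insertion, which shows whether the starting chromosome behaves like the revertant, though the insertion may itself affect the gene. Leave out w1118, since an unmatched background can shift lifespan as much as your mutation.

Two months is too short for five or six backcrosses plus expansion, so spend it sequencing, matching Wolbachia status and rearing at equal density for two generations. Compare the revertant with the parental stock across the whole gene and at least 2 kb either side of the insertion site, since a clean site doesn't exclude a small indel further out. Aim for 100 to 150 flies per sex per genotype, flipped every two or three days.

If a second independent deletion or a matched rescue becomes available, give it the parental line's slot.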